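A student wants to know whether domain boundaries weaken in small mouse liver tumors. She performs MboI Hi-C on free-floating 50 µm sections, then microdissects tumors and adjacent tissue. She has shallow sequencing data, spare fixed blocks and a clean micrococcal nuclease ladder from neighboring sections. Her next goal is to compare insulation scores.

**What should she do first?**

She should repeat the preparation at 8–10 µm. MboI cuts thicker liver poorly, leaving too few genuine contacts for dependable insulation scores.

**Why is her ladder insufficient?**

Micrococcal nuclease succeeds at thicknesses that defeat MboI. The cutoff is unestablished in tumors, so she should compare MboI digests across thicknesses, seeking a shorter smear that ligation reverses.

**Will such delicate sections survive?**

They should. Fixation with 1% paraformaldehyde at 17°C for 4 h lets thin liver endure even the hour of 1.2% SDS at 65°C.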